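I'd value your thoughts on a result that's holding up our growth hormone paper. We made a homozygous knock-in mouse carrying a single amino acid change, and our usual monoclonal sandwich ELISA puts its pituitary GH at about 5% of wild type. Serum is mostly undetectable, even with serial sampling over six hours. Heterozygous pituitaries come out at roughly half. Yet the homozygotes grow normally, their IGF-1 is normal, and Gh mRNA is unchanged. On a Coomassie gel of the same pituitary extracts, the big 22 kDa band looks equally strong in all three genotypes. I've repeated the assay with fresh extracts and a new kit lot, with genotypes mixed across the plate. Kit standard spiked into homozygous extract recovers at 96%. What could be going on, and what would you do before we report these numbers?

Your substitution has most likely damaged the epitope for one of the monoclonals, so the ELISA misses GH that is present and active. Normal growth, IGF-1 and the 22 kDa band all fit, and heterozygotes read half because only the wild-type product is detected well. The spike recovery argues against matrix interference, but the standard is wild-type GH, so it doesn't test recognition of the mutant.

Before reporting, I would do the following:

- Remeasure extracts and serum with a polyclonal GH assay, or a pair known to bind away from the substitution. Ask the manufacturers, since different kits can share clones. Try candidates on the same homozygous samples, as epitope position alone won't tell you which detects the mutant best.
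- Run a western with polyclonal anti-GH on all three genotypes. This is the quickest check, and it matters because prolactin runs close to GH on Coomassie gels.
- Test dilution series of purified wild-type and mutant GH in the original ELISA, quantified independently of antibodies. A roughly twentyfold weaker mutant response would account for your result. Check the replacement assay the same way, since it may still under-read the mutant.

If the antibodies leave any doubt, use targeted mass spectrometry on the pituitary extracts, quantifying peptides shared by both forms. I'd only pursue a secretion or stability defect if GH remains low by a method shown to detect the mutant.

Don't report the current values as GH concentrations, including those from heterozygotes, or rescue them with a correction factor. Use the new measurements and describe the ELISA discrepancy in the paper.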